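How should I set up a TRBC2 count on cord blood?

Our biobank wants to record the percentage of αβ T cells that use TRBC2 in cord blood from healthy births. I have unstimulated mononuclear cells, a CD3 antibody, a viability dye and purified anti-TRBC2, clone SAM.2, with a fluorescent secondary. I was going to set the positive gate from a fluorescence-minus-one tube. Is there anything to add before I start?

Best answer: Add anti-TRBC1 to the same tube, and validate the pair first. Anti-TRBC2 clones are not interchangeable. With a secondary, SAM.2 can leave true positives among the negatives, so a sample that reads nearly two thirds positive with JX1.1 may read half or less. The loss varies by donor, and your control shows only where background ends. Laboratories have had mixed results with these reagents, so test yours as follows.

1. Stain several healthy samples with anti-TRBC2, directly conjugated anti-TRBC1 (JOVI.1), CD3, TCRγδ and the viability dye.
2. Confirm that the secondary recognizes only its intended primary and that the other antibodies do not weaken JOVI.1.
3. Gate live, single CD3+TCRγδ− lymphocytes, and plot TRBC1 against TRBC2.
4. Look for two distinct clusters, about 1–2% double positives and no more than a few percent double negatives. The TRBC2+ and TRBC1-negative percentages should agree within a few points.
5. If double negatives are plentiful while TRBC1 is well resolved, suspect missed TRBC2+ cells. Try JX1.1 or KFNM, choose by separation, and validate again.
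6. Once the stain passes, report 100 × TRBC2+ αβ T cells / all αβ T cells.

Do not try to rescue a weak stain by dividing by the sum of the single positives. The missed cells are still absent from the numerator, so the answer stays low.

If no reagent passes, healthy, unstimulated cells allow a fallback, provided TRBC1 gives two clean peaks. Put the threshold in the valley and calculate 100 × TRBC1-negative αβ T cells / all αβ T cells. Label this as inferred. It omits double positives, and stray γδ cells or missed TRBC1+ cells inflate it.

Avoid that shortcut for recently activated cells, which can lose surface receptor, and for patient samples. Tumors may lack both chains, and TRBC1 alone can show spurious dim subsets even without T cell cancer.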